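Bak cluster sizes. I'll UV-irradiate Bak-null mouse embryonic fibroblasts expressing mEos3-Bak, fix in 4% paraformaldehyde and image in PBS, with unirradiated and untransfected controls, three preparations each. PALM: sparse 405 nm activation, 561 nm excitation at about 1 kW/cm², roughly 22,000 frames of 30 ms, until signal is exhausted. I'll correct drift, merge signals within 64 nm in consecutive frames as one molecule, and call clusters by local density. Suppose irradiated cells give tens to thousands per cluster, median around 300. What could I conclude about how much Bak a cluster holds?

Counting by consecutive-frame merging works for well-separated fluorophores that each emit once and then bleach. In PBS, mEos3 also enters dark states and returns, often many frames later, so your rule counts each return as another Bak. Roughly two or three counts per detected molecule is plausible. Meanwhile, perhaps half the tags never mature or get detected. These errors oppose each other, but you cannot assume they cancel, and neither control calibrates them. Blinking could create some of the smallest clusters, though hardly one of 300 counts.

Dense Bak clusters also strain the assumption that only one molecule emits per diffraction-limited spot. At roughly three frames per burst, 300 bursts occupy about 4% of your movie, which is tolerable. Three thousand occupy about 40%, so overlap will compress the largest counts.

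You could conclude that Bak forms large, heterogeneous assemblies, typically of the order of a hundred to several hundred tagged molecules, but 300 is a median burst count rather than a measured copy number. To obtain one, choose a dark-time tolerance from isolated mEos3 molecules, calibrate against a known-stoichiometry standard fixed and imaged identically, and activate more slowly for the largest clusters. Applying that number to native Bak also requires near-endogenous expression.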